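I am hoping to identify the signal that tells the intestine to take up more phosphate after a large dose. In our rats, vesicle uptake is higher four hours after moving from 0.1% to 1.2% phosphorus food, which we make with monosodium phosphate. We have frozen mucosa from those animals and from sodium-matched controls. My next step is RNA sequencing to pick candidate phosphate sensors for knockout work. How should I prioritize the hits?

Tissue from animals fed monosodium phosphate reflects exposure to both phosphate and acid, even when sodium is matched. Your hits could be responses to either, and no ranking of the existing samples can separate them. First establish that phosphate produces the rise you want to explain.

Feed a new cohort three diets: the base, your present formulation, and the base containing 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Bring the base and blend to pH 7.2, as measured in equivalent water slurries. Control sodium and potassium across all three, hold timing constant, and record consumption, urine pH and bicarbonate. Verify the expected fall in kidney uptake and increase in phosphate excretion.

Measure intestinal transport directly in the rats you will sequence, because transporter abundance need not follow activity. If both supplements increase uptake, prioritize genes that respond to both. If only your original diet does, investigate the formulation before making sensor knockouts.

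The rise may well vanish at matched pH, but support for that is sparse and inconsistent, with no established mechanism. Let this cohort decide.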